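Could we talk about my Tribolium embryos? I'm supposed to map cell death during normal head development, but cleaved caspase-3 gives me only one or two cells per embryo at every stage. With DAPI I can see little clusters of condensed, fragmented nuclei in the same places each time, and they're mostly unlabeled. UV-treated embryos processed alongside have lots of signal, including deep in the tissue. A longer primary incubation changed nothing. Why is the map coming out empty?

My best bet is that the DAPI clusters are your cell death and the antibody is missing most of it. Condensed, fragmented nuclei in reproducible places are good evidence, and the deep UV signal argues against a penetration problem.

Most likely these are late corpses, often already engulfed, which have lost the epitope but kept their condensed DNA. UV produces many fresh deaths at once, so it is an easy control to pass. Alternatively, the mammalian antibody may recognize beetle proteins too weakly to show normal caspase levels.

Run TUNEL next, since it labels later corpses and doesn't depend on cross-reactivity. Rehydrate fixed, devitellinized embryos, permeabilize in 0.1 M sodium citrate with 0.1% Triton for 30 minutes at 65 °C, and label for 1 to 2 hours at 37 °C. Include UV-treated and no-enzyme controls. Stain siblings with anti-cleaved Drosophila Dcp-1 at about 1:100. If both label the clusters, the old antibody was the limitation. If only TUNEL does, late corpses are likelier.

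If neither works, map the pyknotic nuclei directly, using phospho-histone H3 to exclude mitoses and LysoTracker on live tissue as support. You can start on your existing stacks now, scoring sites that recur in about ten embryos per stage. Exclude yolk and extraembryonic nuclei, and remember that engulfed corpses may have moved slightly from where they died.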